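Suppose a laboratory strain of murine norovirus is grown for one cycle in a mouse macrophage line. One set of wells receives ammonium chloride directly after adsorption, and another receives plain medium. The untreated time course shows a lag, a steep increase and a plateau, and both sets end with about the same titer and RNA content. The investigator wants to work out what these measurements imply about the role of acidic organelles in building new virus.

Final yield sums production over the cycle. Production at each moment may depend both on the drug's presence and on how long cells have experienced it. Yield is therefore a function of starting time, Y(t), and this experiment measured only Y(0). A normal Y(0) leaves room for a very low Y(t) during exponential growth. It follows that t must vary. Start separate wells at zero, before, midway through and at the end of the increase, and on the plateau. Harvest together and compute log10[Y(t)/matched control]. Dispensability requires values near zero everywhere, with neutralization verified.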